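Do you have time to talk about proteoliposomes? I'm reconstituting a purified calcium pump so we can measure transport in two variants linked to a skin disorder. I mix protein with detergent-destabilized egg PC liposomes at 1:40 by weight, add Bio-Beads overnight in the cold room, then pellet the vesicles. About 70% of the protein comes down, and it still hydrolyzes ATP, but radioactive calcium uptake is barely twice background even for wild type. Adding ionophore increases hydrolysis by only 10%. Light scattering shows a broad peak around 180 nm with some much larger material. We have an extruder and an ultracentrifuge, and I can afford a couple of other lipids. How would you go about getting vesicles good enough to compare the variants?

I would tackle detergent removal first. Weak uptake with only 10% ionophore stimulation suggests leaky vesicles or active pump that never inserted, and Bio-Beads in the cold can leave detergent behind. Aggregates also pellet, so 70% recovery doesn't establish incorporation.

Using wild type, make 9:1 egg PC to egg phosphatidic acid liposomes, since a little negative charge discourages aggregation. Extrude through 200 nm and then 100 nm filters. At 4 to 5 mg/mL lipid, titrate in C12E8 or Triton X-100 while following turbidity, and compare the onset of solubilization with complete solubilization, which often suits calcium pumps. Add protein at about 1:80. Stir at room temperature with 10 mg washed, wet beads per mg total detergent for an hour, repeat that addition for another hour, then finish with 20 mg per mg for one to two hours. If the pump is fragile, make staged additions in the cold and finish overnight with fresh beads.

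Replace pelleting with flotation. Bring the sample to 30% sucrose, overlay with 20% and then buffer, and spin at about 150,000 g for two to three hours. Protein left at the bottom means poor insertion, so change the detergent or its ratio. If it floats but remains uncoupled, suspect leakage and try more beads or 10 to 20 mol% cholesterol. Aim for at least twofold ionophore stimulation.

Trap calcium inside, too, because these tiny vesicles fill quickly and inhibit the pump. Reconstitute with about 100 mM potassium phosphate near pH 7.1, then exchange the outside for isosmotic buffer. Take early time points, wash filters cold, and include no-ATP and ionophore controls.

Once that works, reconstitute all three proteins side by side and normalize initial rates to outward-facing pump, estimated by protease accessibility. Measure hydrolysis alongside, since a variant may be truly uncoupled. If reconstitution remains troublesome, oxalate-supported uptake in microsomes from expressing cells is a good fallback.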